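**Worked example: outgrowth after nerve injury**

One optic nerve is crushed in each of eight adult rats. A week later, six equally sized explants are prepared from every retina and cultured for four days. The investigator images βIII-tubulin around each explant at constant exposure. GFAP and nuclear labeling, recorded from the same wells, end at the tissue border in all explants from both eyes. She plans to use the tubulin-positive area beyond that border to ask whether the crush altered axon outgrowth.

Area is a suitable measure here. It becomes misleading when Müller cells and astrocytes, some expressing βIII-tubulin, move onto the substrate and are scored as axons, as happens particularly after retinal ischemia. In these cultures, neither GFAP nor nuclei appear outside the tissue in either group. The surrounding tubulin signal can be read as axonal, and the investigator can proceed as planned.

She should code the images, outline each attached explant, and exclude its interior. After subtracting background, she applies one threshold rule throughout and totals the positive area around the full circumference. Viewing a few masks over the original images confirms that faint fibers are retained and debris is left out.

Individual explants vary considerably, so she averages them to obtain one value per retina. She then subtracts the fellow eye's value from the injured eye's value and reports the mean of the eight differences with its confidence interval. A clear positive difference would indicate greater axon outgrowth in culture. Regeneration within the living optic nerve would require its own experiment.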